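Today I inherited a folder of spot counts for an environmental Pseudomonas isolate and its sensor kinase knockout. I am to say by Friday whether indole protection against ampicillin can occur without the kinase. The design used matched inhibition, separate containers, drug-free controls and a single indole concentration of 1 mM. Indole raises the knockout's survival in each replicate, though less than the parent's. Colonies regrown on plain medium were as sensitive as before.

My first thought is whether one indole concentration is enough. It would not be if the knockout had shown no gain, since losing a gene can move the protective dose in either direction. I would then need an indole series at a suitable ampicillin dose for each strain before calling the kinase required.

But this knockout does gain, every time. Nothing I could find at another concentration would undo protection already seen at this one. The regrown colonies were still sensitive, too, so stable resistance is an unlikely explanation. I can analyse the folder as it stands.

For each replicate I will divide the count on ampicillin by its drug-free control, then take log10 of the ratio between the fractions with and without indole. Blank spots will go in as detection limits.

The smaller gain deserves careful wording. It could reflect a lower peak or a displaced one, but Friday's question does not depend on which. I will write that protection occurs without the kinase and is weaker than the parent's at 1 mM.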